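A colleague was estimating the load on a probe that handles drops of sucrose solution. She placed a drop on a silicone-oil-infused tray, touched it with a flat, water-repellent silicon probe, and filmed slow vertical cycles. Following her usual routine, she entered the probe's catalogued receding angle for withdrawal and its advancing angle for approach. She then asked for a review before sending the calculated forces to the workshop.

The calculation needs revising, because it assumes that the probe stays dry and its contact line moves. Oil can travel over the drop's surface to the probe. Switching to a slippery boundary would also be unsafe, since a solid that oil only partly wets can acquire a pinning ridge.

She should return to the film and read off the radius and angle at each end. If the ridge pins, almost all sliding will occur on the tray. The probe's angle will fall during withdrawal and rise during approach without settling at either catalogue value, and its range could roughly double.

She should then calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) frame by frame and compare it with a force sensor. R and θ are the probe's contact radius and angle, R₁ and R₂ are the signed principal curvature radii there, and γ is the cloaked tension from a pendant drop.

This behavior is unconfirmed for her materials. Dyed oil would reveal transfer, and a wider sessile drop angle range after oil contact would support pinning.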